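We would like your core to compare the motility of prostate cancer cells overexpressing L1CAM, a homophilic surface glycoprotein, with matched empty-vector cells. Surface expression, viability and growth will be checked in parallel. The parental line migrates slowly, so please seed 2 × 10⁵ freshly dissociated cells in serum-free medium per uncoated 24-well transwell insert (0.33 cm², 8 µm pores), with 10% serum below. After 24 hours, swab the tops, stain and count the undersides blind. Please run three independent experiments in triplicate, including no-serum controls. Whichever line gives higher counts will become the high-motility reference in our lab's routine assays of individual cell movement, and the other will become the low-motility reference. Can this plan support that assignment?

Let's see what could change those counts apart from motility. Growth and survival are being checked, as is surface expression. The no-serum wells will show how much passage depends on serum, and blind counting across three experiments takes care of scoring bias and a one-off result.

Then there's the seeding, which is heavy to make up for the slow parental line. Putting 2 × 10⁵ cells on 0.33 cm² gives about 600,000 per cm², or 165 µm² each. A rounded cell 15 to 20 µm across covers roughly 180 to 310 µm², so we'd have one to two packed layers before anything spreads. At a typical 10⁵ pores per cm², that's also about six cells per pore. They may go in freshly dissociated, but they'll settle within an hour or so and spend nearly the whole assay touching.

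That matters here because L1CAM binds L1CAM on neighboring cells. The overexpressing cells could hold one another in sheets or clumps, and would then have to pull free to get through an 8 µm pore. They could give lower counts even if each moves faster alone. Or contact could trigger L1CAM signaling and raise passage in a way that disappears in isolated cells. We don't know that either happens, but both would affect one line preferentially and reproduce nicely. The no-serum wells are just as crowded, so they wouldn't settle it.

Could we just seed fewer? At 2 × 10⁴, rounded cells would cover about 10 to 20% of the membrane, which helps. But a slow line might then give very few cells to count, and we'd still be measuring attachment and squeezing through pores along with movement. Since these are meant to be references for individual cell movement, it makes more sense to watch that directly.

So no, this plan can't support the assignment, because the ranking could vanish or reverse once the cells are apart. I'd replace it with time-lapse tracking of sparsely plated cells for about 24 hours, on the surface and in the medium used for the routine assays, keeping the three independent experiments and parallel checks. We'd measure speed only while cells are free of neighbors, and assign the high and low references only if the lines separate consistently.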